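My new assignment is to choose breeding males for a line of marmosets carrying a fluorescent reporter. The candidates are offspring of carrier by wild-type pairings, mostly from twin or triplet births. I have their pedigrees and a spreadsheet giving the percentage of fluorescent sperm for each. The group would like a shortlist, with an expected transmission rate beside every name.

What do I actually know about these animals' genes? Very little so far. Anyone with a transgenic or untested littermate is unconfirmed, because shared fetal circulation leaves sibling cells in blood and skin. A non-carrier might even show something like a third of his sperm as positive after careful gating. Nobody knows how often that happens, so I cannot rescue the spreadsheet with a cutoff. I need to compare it with DNA.

That means two transgene PCRs per male, each with host-gene, positive and negative controls. One uses sperm. The other uses skin fibroblasts, frozen, thawed and grown again for a minimum of five days to lose the blood-derived cells. I will trust the depletion if females born with brothers have no SRY after the same treatment.

Double positives make my shortlist, double negatives come off it, and ambiguous males get retested on purified sperm. For a confirmed male with n inherited, unlinked, hemizygous insertions, I will enter 1 − 0.5^n as his rate. Later I can check that against his infants' depleted fibroblasts.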